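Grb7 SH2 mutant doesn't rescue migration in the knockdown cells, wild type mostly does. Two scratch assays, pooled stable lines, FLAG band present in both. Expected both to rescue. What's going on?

Probably Grb7 needs its SH2 domain to drive migration. That domain binds phosphorylated FAK at Y397 and receptors such as ErbB2, and helps target Grb7 to focal adhesions, so failure to rescue is what I would expect from a pocket mutant.

The next possibility is unequal expression. A FLAG band can come from a few bright cells in a mostly negative pool. Stain both lines for FLAG, blot for Grb7 alongside parental cells, and check that both constructs are knockdown-resistant. Sort or rederive the pools if they differ.

The mutant could also be poorly folded, particularly if you chose the substitution to spare binding. Compare soluble and pellet fractions, and try a second substitution if it is unstable.

Finally, two scratch assays can mislead through differences in confluence or proliferation. Run three independent repeats with parental, empty-vector knockdown and both rescue lines, in low serum or after mitomycin C, measuring the same fields over 12 to 24 hours. Use transwells if closure remains variable.

I would start with the FLAG stain on fibronectin, co-stained for paxillin, because it shows expression and localisation together. If the mutant is evenly expressed and soluble, but misses adhesions and no longer co-precipitates FAK, you have good grounds to call the rescue SH2-dependent.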